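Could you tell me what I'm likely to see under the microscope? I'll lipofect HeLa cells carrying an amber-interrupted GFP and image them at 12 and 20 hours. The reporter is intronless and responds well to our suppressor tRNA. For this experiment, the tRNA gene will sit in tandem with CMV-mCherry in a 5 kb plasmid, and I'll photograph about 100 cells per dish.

Many would worry about nonsense-mediated decay, but a reporter that responds well evidently supplies enough message.

What catches my eye is that two active genes occupy one stretch of DNA. Using different polymerases doesn't insulate them, and one can thrive while the other falters. Here the loser is the Pol III tRNA gene. Beside a strong Pol II cassette, readthrough can be confined to under 2% of cells at 20 hours, with the shortfall widening from 12 hours onward. If your HeLa cells behave this way, which needs checking, you could see many red cells at 20 hours and perhaps one normally bright green cell, or none, in your hundred. You might conclude that the tRNA had failed.

I'd keep the tRNA on a plasmid free of Pol II cassettes and co-transfect mCherry, since merely turning the marker around is unlikely to help. Confirm that the mixture performs like the tRNA plasmid alone at equal copy number, counting green cells out of all live cells. If you must keep the single plasmid, plan to image roughly ten times as many cells.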